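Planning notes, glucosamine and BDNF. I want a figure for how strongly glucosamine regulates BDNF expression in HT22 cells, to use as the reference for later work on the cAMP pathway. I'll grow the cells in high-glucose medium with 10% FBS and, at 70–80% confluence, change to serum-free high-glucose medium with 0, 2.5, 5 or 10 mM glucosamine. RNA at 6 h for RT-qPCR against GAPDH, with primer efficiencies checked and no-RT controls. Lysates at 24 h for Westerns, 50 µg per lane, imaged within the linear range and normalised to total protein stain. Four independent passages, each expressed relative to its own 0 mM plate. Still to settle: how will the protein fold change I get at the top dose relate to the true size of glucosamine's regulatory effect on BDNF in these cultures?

Could the top dose be reporting injury instead? Millimolar glucosamine can drain ATP and stress the endoplasmic reticulum, especially when glucose is scarce. Here it competes for uptake and phosphorylation with about 25 mM glucose, and exposure lasts only a day, so extensive killing is unlikely. Serum withdrawal is shared by the 0 mM plate. A modest fall in cell number would not itself alter the ratio, because I load equal protein and normalise to total stain.

To distort the figure badly, injury would have to affect much of the harvested population. That should be evident as rounded cells and poor protein yield, probably with a break from the trend at 2.5 and 5 mM and in the 6 h RNA.

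With linear imaging and matched controls, the fold change should be a fair estimate of glucosamine's effect on cellular BDNF at 10 mM and 24 h. I'll use the geometric mean of the four passages, with its confidence interval, as the reference for cAMP experiments under the same conditions.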